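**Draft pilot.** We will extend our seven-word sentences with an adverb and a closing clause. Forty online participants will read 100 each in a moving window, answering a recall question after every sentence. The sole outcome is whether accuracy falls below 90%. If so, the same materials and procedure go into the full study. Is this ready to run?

**Comments.** Enlarging a task can change how people handle even its untouched parts. Here the original words may be read about 25% faster, possibly because the mask shows that more is coming. That misleads when reading times are compared across lengths and the gap is credited to something else.

This pilot makes no such comparison. It asks how accurate recall is under the final procedure, and any effect of faster reading on accuracy properly belongs in that answer. It is ready.

1. Run the forty participants as drafted.
2. Estimate accuracy and its confidence interval, allowing for participant and item variation.
3. Adopt the materials if they meet your criterion.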